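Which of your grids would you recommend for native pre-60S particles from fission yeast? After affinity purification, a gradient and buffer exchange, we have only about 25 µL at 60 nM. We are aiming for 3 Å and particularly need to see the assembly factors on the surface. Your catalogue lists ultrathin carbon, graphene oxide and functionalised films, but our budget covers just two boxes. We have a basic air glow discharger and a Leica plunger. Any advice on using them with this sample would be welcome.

I'd recommend two boxes of ultrathin carbon, ideally about 2 nm over a holey support such as R1.2/1.3 or R2/2. It concentrates dilute particles, works with your air glow discharger and is compatible with 3 Å for pre-60S. Your 25 µL should cover about seven grids.

1. Glow discharge for 10 to 20 seconds at about 10 to 15 mA, and use within 30 minutes. Test a spare first, as thin carbon etches easily.
2. Set the Leica to 4 to 10 °C and about 90% humidity, and practise blotting with buffer.
3. Apply 3 µL undiluted to the film, wait 30 seconds and blot for 2 to 4 seconds.
4. Freeze two or three grids and screen straight away if possible. If particles are sparse, wait 60 to 120 seconds or apply twice. Without same-day screening, freeze everything fresh across a range of waits.

Keep residual sucrose low for contrast, but there is no need to remove it all, as a little can protect mature 60S from clumping and surface disorder. Pre-60S may differ, but if yours clump or look frayed, try one grid with about 1.2% added from a concentrated stock. Avoid further concentration or freeze-thawing, which can cost you assembly factors. Expect to need focused classification for those that are flexible or only partly occupied.

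If you can, hold back the second purchase until you have screened. Graphene oxide is the alternative if background or preferred orientation proves limiting, but coverage is less predictable and ordinary glow discharge can damage it. Functionalised films mainly earn their cost if plain carbon captures too few particles.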